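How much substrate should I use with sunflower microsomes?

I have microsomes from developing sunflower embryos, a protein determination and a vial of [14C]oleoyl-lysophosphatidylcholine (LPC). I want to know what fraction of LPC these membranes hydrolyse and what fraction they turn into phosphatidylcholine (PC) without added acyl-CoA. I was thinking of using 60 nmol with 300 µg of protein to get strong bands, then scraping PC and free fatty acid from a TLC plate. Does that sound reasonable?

Best answer: Find out how much LPC the microsomes already contain before choosing a dose. A large excess can make free fatty acid the main product in membranes that would otherwise favour transacylation. Safflower microsomes carry about 14 nmol/mg protein. If yours are similar, you would be adding roughly fourteen times their pool.

1. Extract some membranes, isolate LPC by TLC, and quantify its fatty acid methyl esters by gas chromatography with an internal standard.
2. Multiply nmol/mg by your 0.3 mg to get E, the endogenous LPC per tube.
3. Add an amount A equal to or just below E. If the bands are faint, use a higher specific activity.
4. Take samples over about 15 minutes at 30 °C. Include doses of 0.5, 1, 2 and 5 times E, because the dose effect is thinly documented and its threshold and cause are unknown.
5. Run the extracts halfway up the plate in chloroform/methanol/acetic acid/water (90:15:10:3). Dry it, then develop fully in heptane/diethyl ether/acetic acid (70:30:1).
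6. Scrape diacylglycerol (DAG) too. Oilseed membranes can quickly turn new PC into DAG, probably by headgroup exchange, so PC alone may understate transacylation.
7. With T as counts in PC plus DAG and H as counts in free fatty acid, report T/(T + H) as the transacylated fraction.
8. For absolute amounts, calculate S = stock specific activity × A/(A + E). PC formed is about T/(2S) nmol, provided both sources of LPC mix and react alike. Using the stock value would roughly halve your answer.

To confirm the route, digest the PC with phospholipase A2. Expect similar labelling at both positions from transacylation, but mostly sn-1 label from residual acyl-CoA. Also try choline-labelled LPC, which should give labelled PC and glycerophosphocholine. Labelled phosphocholine would suggest that phospholipase C is making DAG. Your final split describes isolated membranes and does not establish flux in the embryo.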